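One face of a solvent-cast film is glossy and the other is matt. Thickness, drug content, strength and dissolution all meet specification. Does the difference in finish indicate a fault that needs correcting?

No, a glossy face and a matt face are normal for a solvent-cast film, and with those results there is nothing to correct. The underside copies the surface it was cast on, while the top dries in air and develops its own fine texture. Glass or smooth polyester usually gives a glossy underside, whereas a textured liner can make it the duller face.

For the next batch, keep the process as it is and tidy up a few details:

- Describe the appearance in the specification as "one glossy face and one matt face", so that nobody later queries it as a defect.
- Keep the same casting surface and drying conditions, and retain a sealed sample for comparison.
- Use the finish to orient pieces consistently for printing, adhesion testing or one-sided release testing.

It would only deserve investigation if the matt face became whiter, patchy or gritty during storage, or developed a powder that wiped off. That can indicate surface crystallisation, which you can check against a placebo film under a polarising microscope.

If matching faces matter for cosmetic reasons, the simplest option is to cast on a liner whose finish resembles the air-dried side, then confirm that the film still peels cleanly.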